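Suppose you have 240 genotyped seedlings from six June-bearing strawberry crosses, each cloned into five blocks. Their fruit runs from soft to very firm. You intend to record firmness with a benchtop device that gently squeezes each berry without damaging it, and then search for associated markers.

**Only squeeze readings will represent this wide firmness range. Why does that matter?**

In such families, trained assessors' scores reveal associations that a compression tester misses, despite correlating with it.

**What should you add?**

After each reading, have trained assessors rate that berry's skin and flesh on separate nine-point scales.

**Which traits should lead?**

The advantage isn't established across populations or devices, so compare heritability (the genetic share of variance among genotype means) and predictive ability (how genomic predictions correlate with held-out means). Lead with the scores unless the device matches them on both.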